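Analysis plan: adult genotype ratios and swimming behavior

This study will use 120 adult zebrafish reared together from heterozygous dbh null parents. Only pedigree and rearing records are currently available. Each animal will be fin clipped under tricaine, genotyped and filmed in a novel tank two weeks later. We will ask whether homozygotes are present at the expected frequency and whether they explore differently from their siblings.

All animals, beginning with the first, will receive buffered tricaine at 0.08 mg/ml, with no increase for slow induction. Adult homozygotes survive this concentration, whereas the conventional 0.16 mg/ml often kills them and would leave a depleted, possibly unrepresentative mutant group. Counts will include genotyped carcasses and be compared with N/4 = 30, with standard deviation √(3N/16) ≈ 4.7. Because support for the dose is anecdotal, we will tabulate deaths through the following morning by genotype. An excess among homozygotes will implicate the procedure. Breeding will wait until filming ends, since homozygotes sometimes die around mating.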